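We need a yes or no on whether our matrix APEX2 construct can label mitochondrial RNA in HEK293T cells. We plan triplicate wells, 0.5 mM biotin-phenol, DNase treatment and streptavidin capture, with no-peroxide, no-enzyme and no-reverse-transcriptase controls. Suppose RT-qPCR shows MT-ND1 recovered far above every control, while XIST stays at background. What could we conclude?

Mitochondrial DNA carryover is the natural suspicion, but your no-reverse-transcriptase control would exclude it. What catches my eye is a reagent level established for one substrate and applied to a second, which can leave much of the second unmarked. In APEX2 work, the 0.5 mM used for proteins does under-recover RNA. People who need more turn to 5 mM biotin-aniline, which keeps its specificity where 5 mM biotin-phenol does not.

To mislead you, however, that loss would have to hide something or leave you short of material. Your question is only whether labeling occurs, and you are supposing a clear positive. Inefficient tagging can shrink such a signal but cannot create it.

You could conclude that the construct labels this mitochondrial transcript in preference to a nuclear one. Greater yield would return the same yes, so run the test at 0.5 mM as written.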